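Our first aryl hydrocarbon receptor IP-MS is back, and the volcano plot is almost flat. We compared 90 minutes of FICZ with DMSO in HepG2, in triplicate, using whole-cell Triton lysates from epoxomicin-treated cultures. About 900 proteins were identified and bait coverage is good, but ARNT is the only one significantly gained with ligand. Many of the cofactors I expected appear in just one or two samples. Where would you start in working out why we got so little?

I'd start with the lysis. ARNT shows that the ligand and IP worked, but it forms a stable dimer with AhR. Cofactors bind weakly and briefly, largely on chromatin, so my best bet is that they fell off during the IP or stayed in the Triton pellet.

First, spend an hour on the unimputed intensities, normalized to AhR. Cofactors seen only in FICZ samples may be real hits that imputation or filtering erased, whereas a scatter across both arms suggests sampling at the detection limit. Check for one poor replicate, too. HSP90, AIP and p23 should fall with ligand. If they don't, you probably captured mostly unactivated receptor. Plenty of ARNT in DMSO would instead suggest a raised baseline, which both proteasome inhibition and light-exposed medium can cause.

Next, run a small pilot, blotting equal proportions of lysate and SDS-solubilized pellet for AhR, ARNT and an expected cofactor. If FICZ moves AhR into the pellet, extract nuclei with Benzonase and about 300 mM NaCl, then dilute to 150 mM for the IP. If the cofactor is soluble but doesn't come down, dissociation is likelier.

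Include DMSO and FICZ cultures without epoxomicin, since proteasome inhibition can weaken one partner's binding while the bait and another partner look fine. That may not apply to AhR, so compare cofactor recovery relative to precipitated receptor. Measure CYP1A1 mRNA too, in case the inhibitor narrows the induction.

For the repeat, I'd crosslink the cells, which addresses both dissociation and insolubility when combined with sonication. Follow a RIME protocol, with 1% formaldehyde for 8 to 10 minutes, a 125 mM glycine quench, nuclear isolation and sonication, after checking that your antibody works on fixed material. Harvest at 30 to 45 minutes, when less receptor has been degraded, and drop the epoxomicin unless it helped in the pilot. Use four or five replicates with IgG controls. Ask for DIA acquisition to reduce missing values.

Confirm one cofactor by blot before paying for more MS. If crosslinking still gives you little, AhR-TurboID is the fallback, since partners needn't stay bound through lysis.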